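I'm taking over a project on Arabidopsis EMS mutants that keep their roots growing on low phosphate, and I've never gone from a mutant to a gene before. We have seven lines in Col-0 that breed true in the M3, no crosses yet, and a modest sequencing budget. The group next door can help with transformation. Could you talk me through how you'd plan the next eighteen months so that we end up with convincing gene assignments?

I'd backcross all seven, map the best three or four by sequencing pooled F2s, and aim to prove two or three genes.

In months 1 to 4, retest on high and low phosphate, dropping lines that simply have long roots everywhere. Keep the agar lot, iron, pH and lighting constant, since all affect root arrest. Cross each line to your parental Col-0 and intercross them. Failure to complement groups the recessive lines, though mutants from one M2 pool may be siblings. Include lpr1, stop1 and almt1 testers, as these are likely rediscoveries.

In months 5 to 9, score about 300 F2s per line, expecting a quarter to be mutant if recessive. Pool 50 to 80 clear mutants and sequence to 30 to 50 times coverage, alongside the parent. Look for linked EMS transitions approaching 100% frequency. For dominant or ambiguous lines, pick homozygotes by F3 testing first. Start a second backcross meanwhile.

In months 10 to 15, test T-DNA alleles and have your neighbours transform each recessive mutant with the wild-type gene, including about 2 kb of promoter. For dominant alleles, put the mutant version into Col-0. If a T-DNA knockout lacks your phenotype, wait for the transformants before dropping the gene, since an EMS allele, even a stop, may retain some function.

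Keep the last three months for scoring several independent T2 lines and for delays. Linkage plus rescue and a second allele makes a convincing assignment. Sow staggered batches now so flowering overlaps for crossing.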